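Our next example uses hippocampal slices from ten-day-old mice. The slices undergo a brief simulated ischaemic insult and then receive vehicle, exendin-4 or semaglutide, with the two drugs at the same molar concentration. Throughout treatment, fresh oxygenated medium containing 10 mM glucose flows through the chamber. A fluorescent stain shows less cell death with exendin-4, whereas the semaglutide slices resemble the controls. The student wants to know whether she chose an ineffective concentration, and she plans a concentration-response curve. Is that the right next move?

Yes, it is. If these were living pups, you would pause over this pattern. After hypoxia-ischaemia, semaglutide can drive a pup's blood sugar down for a day or longer at a dose where exendin-4 does not, and the added harm may conceal a benefit. You would measure blood glucose before interpreting the histology.

But consider what feeds these slices. Their glucose comes from a reservoir and is continuously replaced. The chamber has no pancreas, liver or feeding behaviour through which either drug could lower that supply, so systemic hypoglycaemia cannot explain the difference.

She can therefore proceed with ordinary pharmacology. She should prepare fresh stock, space the concentrations logarithmically on both sides of the original, and include vehicle and the effective exendin-4 treatment in each run. If the medium contains albumin, she should remember that semaglutide binds it strongly, which reduces the free concentration. She should distribute each animal's slices across treatments, read the images blind and count the animal as the biological replicate. Then she can fit her curve.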